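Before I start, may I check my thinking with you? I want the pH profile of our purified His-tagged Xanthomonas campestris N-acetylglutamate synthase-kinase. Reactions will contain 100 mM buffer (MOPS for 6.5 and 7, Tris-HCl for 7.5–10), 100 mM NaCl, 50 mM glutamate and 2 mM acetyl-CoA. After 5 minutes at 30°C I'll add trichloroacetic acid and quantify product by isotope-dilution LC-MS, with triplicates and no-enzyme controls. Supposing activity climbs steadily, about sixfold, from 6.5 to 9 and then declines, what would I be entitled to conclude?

The mass spectrometer responds to N-acetylglutamate relative to its labelled standard, so I expect suppression by buffer or acid to cancel. Without active enzyme, I would see only contaminating product and slight chemical acetylation of glutamate, which no-enzyme controls at each pH capture. Without ATP, the kinase domain cannot consume the product.

Could MOPS create the rise? It would have to inhibit severalfold relative to Tris, which is unlikely for this buffer and should produce a step between 7 and 7.5. A steady climb continuing from 7.5 to 9 occurs entirely in Tris. Running both buffers at 7.5 would measure any small offset.

Could alkaline destruction of acetyl-CoA create the decline? Much of the 2 mM would have to disappear, whereas my rough estimate for five minutes at 30°C is a few percent or less.

I also wonder about the actual pH, since Tris buffers weakly above 9. Glutamate's amino group buffers there, but an unadjusted stock could pull nominal pH 10 down to roughly 9. That would distort the axis without inventing a decline, and setting the pH at 30°C with glutamate present avoids it.

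I think you could conclude that synthase activity has an apparent optimum near pH 9 under these conditions, at about six times the activity at 6.5, provided product formation is linear over five minutes. The curve alone would not identify catalytic residues, separate binding from turnover, or show whether the decline reflects reversible ionisation or enzyme instability.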